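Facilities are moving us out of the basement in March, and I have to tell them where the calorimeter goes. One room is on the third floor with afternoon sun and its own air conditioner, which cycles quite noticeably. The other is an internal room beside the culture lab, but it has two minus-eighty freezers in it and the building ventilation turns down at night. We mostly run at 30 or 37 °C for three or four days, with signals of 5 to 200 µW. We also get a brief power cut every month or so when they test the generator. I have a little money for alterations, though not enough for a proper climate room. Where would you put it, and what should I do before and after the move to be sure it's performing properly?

I would choose the internal room, provided the freezers don't overheat it at night. Sun and a cycling air conditioner cause swings that could matter at 5 µW, whereas steady warmth is manageable.

1. Log temperature in both rooms for a week or two, including a weekend. Aim for stability within about 1 °C, and check the manual's ambient limits, especially for 30 °C runs.
2. Spend the money on keeping ventilation running overnight or, better still, moving the freezers. If the room stays too warm, go upstairs with external shading, a deflector on the air conditioner and a ventilated enclosure.
3. Use a solid bench away from vents and freezer exhausts, on a separate circuit.
4. Buy an online UPS sized to run the calorimeter and computer for 15 to 30 minutes, and ask for the generator test dates.
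5. Before moving, record a three-day baseline with water-filled ampoules at both temperatures, an electrical calibration and a familiar reference culture. Back up the settings and follow the manufacturer's transport instructions.
6. Afterwards, allow two or three days to settle, recalibrate and repeat those tests, including a trial mains cut.

You are ready when noise and drift match the basement values, ideally well under 1 µW. Leave the logger in place, since a daily ripple that tracks room temperature is easily mistaken for biology.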